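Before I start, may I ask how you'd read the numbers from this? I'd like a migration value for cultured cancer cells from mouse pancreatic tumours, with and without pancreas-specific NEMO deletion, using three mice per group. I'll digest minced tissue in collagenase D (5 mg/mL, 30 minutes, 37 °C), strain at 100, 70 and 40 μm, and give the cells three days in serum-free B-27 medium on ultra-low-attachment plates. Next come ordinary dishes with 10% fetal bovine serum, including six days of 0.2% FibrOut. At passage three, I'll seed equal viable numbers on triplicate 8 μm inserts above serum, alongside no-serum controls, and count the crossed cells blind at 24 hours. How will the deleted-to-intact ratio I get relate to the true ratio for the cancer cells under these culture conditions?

Your final count includes any cell that crosses, so the first question is whether stromal cells reach the insert. The digest releases fibroblasts and leukocytes, and the strainers will pass both. However, three days without attachment or serum disadvantages fibroblasts, FibrOut suppresses the survivors, and passaging removes lymphocytes and dilutes macrophages while the cancer cells expand. To matter, the remainder would need to be substantial or exceptionally motile. As a rough example, 2% contamination with cells migrating three times as well as intact cancer cells would move a true ratio of 0.50 only to about 0.53.

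Cancer cells also get left behind. Clumps stay on the strainers, and some cells die in suspension, possibly more without NEMO's survival signalling. That could make the cultures unrepresentative of the original tumours, but your question concerns the cells under these culture conditions. Seeding equal viable numbers removes differences in yield. At the insert, unequal death or division could still shift the count, although established cultures would need a large difference within just 24 hours to create or conceal a substantial migration effect, and nothing here suggests one.

I would expect your deleted-to-intact ratio to approximate the true ratio for these cultured cancer cells, without a correction factor. Subtract each culture's no-serum count if you want serum-directed migration, average the inserts within each mouse, and divide the deleted mean by the intact mean. A ratio of 0.5 would mean roughly half as much migration.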